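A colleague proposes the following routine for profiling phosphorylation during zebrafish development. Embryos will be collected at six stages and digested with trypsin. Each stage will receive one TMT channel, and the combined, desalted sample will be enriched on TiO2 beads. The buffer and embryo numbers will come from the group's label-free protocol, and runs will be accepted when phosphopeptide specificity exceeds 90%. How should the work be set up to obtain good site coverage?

Each reporter signal in this experiment comes from a peptide that was tagged, retained by the beads and then eluted. Whatever stays in the supernatant goes unseen. TMT-labeled phosphopeptides tend to escape TiO2, as they can Fe3+-NTA, so the label-free protocol may call for too few embryos. The 90% threshold tests only the purity of what was caught, and ratios can look normal when all six stages are lost together.

Add a pilot on surplus embryos. Label half of a digest, take the rest through a mock reaction, and enrich equal amounts. Re-enrich the unbound material and washes, then compare the share of phosphopeptide signal that each half lost. Greater loss with TMT implicates the label or its by-products. Similar loss directs attention to buffer, handling or bead capacity. For absolute recovery, compare labeled standards spiked in before and after enrichment.

Loading in 0.5% acetic acid is the first thing to try on Fe3+-NTA, but should not be assumed to work on TiO2. Keep the present buffer if little labeled material escapes. Otherwise, enrich each stage before labeling it.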